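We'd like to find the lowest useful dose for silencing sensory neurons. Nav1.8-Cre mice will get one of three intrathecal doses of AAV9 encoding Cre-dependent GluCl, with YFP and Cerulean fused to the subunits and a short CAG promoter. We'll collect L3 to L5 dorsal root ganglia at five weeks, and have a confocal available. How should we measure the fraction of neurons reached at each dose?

Start from the fact that your marker is part of the protein being delivered, so a cell can only be as bright as that protein is plentiful. With a scarce protein, sorting cells into positive and negative becomes largely a matter of choosing a threshold, and dim expressers tend to be discarded.

Your tags sit on a membrane channel, which probably builds up less than free GFP does. After intrathecal delivery, the signal per neuron can be too weak to score reliably, even with antibody staining. Your counts would probably run low, by an unknown amount, and you could reject a dose that reaches plenty of neurons.

Measure the transcript instead, using RNAscope or a similar amplified in situ hybridisation. Order an eGFP probe and control probes before culling, and cut fixed cryosections under RNase-free conditions. After peroxide and protease, hybridise for two hours at 40°C, amplify, and costain for a neuronal marker. With imaging settings held constant, count neurons exceeding the mean plus two standard deviations of negative-probe background, out of 300 or more per mouse. Inject Cre-negative mice at each dose to measure leak, and report the fraction containing mRNA for either subunit.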